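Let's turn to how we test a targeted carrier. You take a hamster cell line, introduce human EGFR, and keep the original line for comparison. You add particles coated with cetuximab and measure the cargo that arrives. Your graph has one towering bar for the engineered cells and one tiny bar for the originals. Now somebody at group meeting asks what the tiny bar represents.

Most of you would answer, "Nonspecific uptake." But who removed the hamster's own EGFR gene? Nobody did. You may remember that cetuximab doesn't bind mouse EGFR, but a hamster is not a mouse. Even a bar one-hundredth the height of its neighbor can be mostly receptor-mediated.

You find out by occupying the receptor. Give each line three treatments: vehicle, particles, and particles with excess free cetuximab. Let the antibody have an hour's head start, leave it there, and adjust from about 80 micrograms per milliliter until inhibition levels off. Normalize and take away the vehicle reading. What disappears with blocking is receptor-dependent, and what survives is that line's background, provided an isotype antibody has no such effect.

Please remember to block the original cells too. Your tall bar will hardly change, but your explanation of the tiny one may change completely. If it shrinks, stain those cells for EGFR, then knock the receptor down to be sure. The case for hamster EGFR is suggestive and still unproven, and every new antibody and host needs its own check.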